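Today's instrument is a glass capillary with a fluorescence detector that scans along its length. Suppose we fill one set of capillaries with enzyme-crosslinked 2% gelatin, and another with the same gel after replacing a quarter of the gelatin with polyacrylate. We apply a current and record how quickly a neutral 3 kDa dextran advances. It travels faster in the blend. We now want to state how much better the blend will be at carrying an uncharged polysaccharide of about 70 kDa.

If you quote the ratio you already have, you could understate the blend's advantage about threefold. Over this size range, apparent mobility can drop by half in gelatin, yet climb by half once polyacrylate is present. Opposite trends compound when you divide. Even such a dilute gelatin network probably sieves large molecules, while the blend may confine them to wider, faster pores, although neither explanation is confirmed.

So load 3, 10 and 70 kDa dextrans in your working medium, with at least three capillaries per gel for each size. Measure each filling's resistance R, and obtain the field from E = IR/L, where I is current and L is gel length. Scan the front with the power on, then equally long with it off to estimate diffusion. The difference in speed, divided by E, is the apparent mobility.

Now form one ratio per size, and quote the 70 kDa value for our polysaccharide. Laboratories disagree about these trends, so plot mobility against size and see what your own capillaries do.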